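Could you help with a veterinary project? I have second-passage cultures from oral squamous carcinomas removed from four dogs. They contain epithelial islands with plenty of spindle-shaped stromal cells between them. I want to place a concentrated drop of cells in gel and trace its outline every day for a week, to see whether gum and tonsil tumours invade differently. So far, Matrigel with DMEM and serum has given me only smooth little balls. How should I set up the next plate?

An outline reports invasion only while the gel beneath it stays still. Your spindle cells are probably fibroblasts, which pull on collagen I. Enriching the gel with collagen could therefore collapse it around day five, and you would be comparing contraction between tumour sites.

Keep to Matrigel alone, at 4 mg/mL, and change what you feed. Grow the dogs' tumour fibroblasts to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Spin the spent medium, pass it through a 0.22 µm filter and store it pooled at −80°C. Combine equal volumes of this and complete Endothelial Cell Growth Medium 2 to encourage invasion.

In a 96-well plate, let 30 µL of gel set for two hours. Overlay 10 µL more and inject 5,000 cells in 5 µL before it firms. Record area and perimeter²/(4π × area), which rises above one as outlines roughen.

This approach comes from limited human work, so pilot each dog's culture for the whole week. Look for retracting gel, and confirm both populations with E-cadherin and vimentin antibodies that recognise canine proteins.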